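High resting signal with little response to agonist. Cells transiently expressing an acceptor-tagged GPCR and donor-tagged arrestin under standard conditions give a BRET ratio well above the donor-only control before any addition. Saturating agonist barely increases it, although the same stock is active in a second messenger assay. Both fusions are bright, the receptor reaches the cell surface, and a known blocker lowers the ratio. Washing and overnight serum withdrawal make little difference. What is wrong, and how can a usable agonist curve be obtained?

Most likely there is too much of a constitutively active receptor. The usual acceptor excess recruits arrestin beforehand, leaving little room for agonist, and the blocker is acting as an inverse agonist. Persistence after washing and serum withdrawal argues against ligand in the medium, though not local release.

Titrate receptor DNA down about a thousandfold, since a narrow range may stay on the plateau. Try 1,000 ng down to 1 ng per six-well dish well with 100 ng arrestin plasmid, balancing with empty vector. This also reduces bystander BRET. Omit any added GRK. Test vehicle, saturating agonist and blocker at each level, checking that donor counts hold steady. The baseline and blocker effect should shrink as the agonist response emerges. The optimum is receptor dependent, so run curves at the level with the largest reproducible increase.

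If the window stays small, pretreat with a rapidly dissociating inverse agonist, wash, and add agonist promptly. Alternatively, keep the blocker present near its IC80 and titrate agonist against it. If competitive, this restores the window, although the EC50 is shifted rightward and needs correction using several blocker concentrations.

Check that the construct has no activating mutation or added vasopressin receptor tail. Failing that, put the donor on the receptor, or take potency from the second messenger assay.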